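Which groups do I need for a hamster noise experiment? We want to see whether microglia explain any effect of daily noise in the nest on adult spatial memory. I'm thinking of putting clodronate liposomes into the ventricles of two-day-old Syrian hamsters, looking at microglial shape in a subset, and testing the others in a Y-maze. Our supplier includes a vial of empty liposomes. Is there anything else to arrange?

Most people would use that vial as their only control. However, in two-day-old rats, empty liposomes shrink the proportion of amoeboid microglia. Hamsters may or may not follow suit, so compare unbranched percentages 24 hours after saline or vehicle.

Above all, put saline and uninjected groups in both the noisy and quiet conditions, with enough animals to test interactions. A behavioral contribution from liposomes or injection is only a possibility, but your present design would hide it. Blame noise by itself only if hamsters that never had an injection are also impaired.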